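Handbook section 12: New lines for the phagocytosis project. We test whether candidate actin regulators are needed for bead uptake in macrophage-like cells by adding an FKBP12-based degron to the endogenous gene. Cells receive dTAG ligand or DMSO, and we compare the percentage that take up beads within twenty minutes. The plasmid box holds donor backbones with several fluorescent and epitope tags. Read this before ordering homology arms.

1. Fuse only a linker, the degron and HA, unless you must image the target live. An added fluorescent protein can weaken the target until DMSO cells resemble a knockdown, hiding the uptake effect even though degradation works.
2. Enrich with a separately expressed drug marker, clone, genotype and confirm depletion by HA immunoblot. These steps make target fluorescence unnecessary.
3. Include untagged parents, with and without ligand, in the bead assay itself, because small tags can also harm. Tagged cells in DMSO should match them, and normal growth does not establish that.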